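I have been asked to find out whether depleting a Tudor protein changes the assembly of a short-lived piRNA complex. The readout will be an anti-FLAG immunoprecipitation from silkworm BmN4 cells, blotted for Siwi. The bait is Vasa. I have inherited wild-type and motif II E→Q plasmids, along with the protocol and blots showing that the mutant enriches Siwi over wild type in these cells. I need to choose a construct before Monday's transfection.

Would E→Q be a gamble here? It is when transferred to an untested helicase, because it can hold RNA yet lose protein partners. In that case I would begin with wild type and compare EDTA lysis against magnesium with and without nucleotide. But my bait is Vasa, and this mutant already traps the very partner I need in these cells. I will transfect E→Q and follow the existing protocol. Then I will compare Siwi per unit of recovered bait between depleted and control cells, checking Siwi in the inputs too.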